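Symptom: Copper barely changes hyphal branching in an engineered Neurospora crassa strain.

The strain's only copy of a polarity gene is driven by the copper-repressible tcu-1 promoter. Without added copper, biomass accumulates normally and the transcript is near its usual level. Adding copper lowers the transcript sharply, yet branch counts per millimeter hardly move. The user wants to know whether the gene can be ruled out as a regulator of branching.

Possible cause: The promoter replacement may have altered branching already, leaving copper little to add. Normal biomass and transcript levels cannot exclude this.

Remedy: Integrate the gene with its own promoter and terminator into the engineered strain. Count branches in this add-back, the engineered strain and the wild-type parent together, with and without copper. Compare the untreated strains first. If the engineered strain differs from the parent and the add-back corrects it, the gene affects branching. Report the total effect as repressed over wild type, corrected for any effect of copper on the parent.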